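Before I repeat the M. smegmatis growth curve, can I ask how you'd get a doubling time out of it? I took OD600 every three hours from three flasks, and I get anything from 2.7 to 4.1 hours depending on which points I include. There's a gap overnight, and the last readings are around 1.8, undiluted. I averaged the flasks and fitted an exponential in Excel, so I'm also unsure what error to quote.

I'd fit each flask separately, using only its exponential phase. Subtract the medium blank, plot ln(OD) against hours, and find the straight stretch, usually around OD 0.05 to 0.8. Use the same OD window for all flasks, ideally with at least five points. In Excel, =LN(2)/SLOPE(lnOD_range,time_range) gives the doubling time.

Quote the mean and standard deviation of the three doubling times, with n = 3 and the window used. Averaging first hides the variation between flasks. If they shared a starter, call them technical replicates, and use three independent starters next time.

Your 4.1 hours probably includes lag or late points. At 1.8, the spectrophotometer under-reads and growth may be slowing, so leave those out. Around 2.7 to 3 hours is typical at 37°C in 7H9, but choose the window by straightness. The overnight gap only matters if it swallows much of that window.

For the repeat, dilute mid-log starters into warm medium to OD 0.05 first thing, then read every 90 minutes for 10 to 12 hours. Alternatively, inoculate at about 0.002 the evening before, so they reach roughly 0.05 after 14 hours. Dilute samples above about 0.6 in medium and multiply back, and include 0.05% Tween 80, since clumping makes the readings erratic.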